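Why can checking twice leave a mistake untouched? Two different stains may both show nothing in a blood culture that later grows yeast. Each examines a tiny drop, and sparse or clumped cells may simply be absent from both.

In flies, two ways of disabling a gene can both cause sickness even though mutants born without it are well. Possibly each does unrelated damage with the same visible outcome. In both examples, the check is vulnerable where the original test was.

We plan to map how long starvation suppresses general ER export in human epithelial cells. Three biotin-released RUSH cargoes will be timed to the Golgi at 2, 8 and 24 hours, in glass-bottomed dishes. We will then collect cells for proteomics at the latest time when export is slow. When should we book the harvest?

The parts correspond as follows.

- Both stains rely on a drop, and all three cargoes rely on biotin uptake and unhooking.
- Unrelated injuries yield sick flies, and either slow release or slow transport yields late arrival.
- Subculture and inherited mutants escape those weaknesses, as a cargo without a trigger would here.

If starvation hinders release, the defect could seem to outlast the real one, and we might harvest cells that have already recovered.

Don't choose the time from RUSH alone. It can stay delayed at 24 hours when other cargoes are back to normal, although the cause is unsettled and the timing may vary between lines. At every time point, and in fed controls, also measure an aggregated FKBP cargo freed by 50 µM SLF and endogenous SNAP-tagged ERGIC-53. Book the harvest for the latest time at which both are slowed together with RUSH.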